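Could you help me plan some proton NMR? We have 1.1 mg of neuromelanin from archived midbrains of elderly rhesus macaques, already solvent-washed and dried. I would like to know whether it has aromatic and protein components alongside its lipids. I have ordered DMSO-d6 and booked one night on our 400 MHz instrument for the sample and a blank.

A first extract of washed neuromelanin can contain loosely associated compounds that pass for pigment. So little pigment dissolves that these traces stand out, and your blank will miss them because they arrive with the solid. You will therefore need several more nights.

Give the powder 48 hours of very slow stirring in 0.7 mL of DMSO-d6. There is no need to sonicate. Centrifuge, save the pellet, and run the clear liquid with WATERGATE suppression, about 8,000 scans and 1.5 Hz line broadening.

Most importantly, put that same pellet through two or three further rounds, changing nothing but the solvent, which must be fresh. Dolichol should remain at 1.6, 2.0 and 5.1 ppm. Expect to lose the aromatic peak at 7.2 ppm and the probable protein peaks at 3.7, 4.6 and 5.5 ppm, the very signals you hope to interpret.

Next, run water-suppressed DOSY and question anything diffusing faster than the 5.1 ppm resonance. Confirm the survivors by COSY and HSQC. The usual solubility estimate of 5% rests on one brain region, so let your own signal-to-noise ratio at 5.1 ppm set the scan count.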